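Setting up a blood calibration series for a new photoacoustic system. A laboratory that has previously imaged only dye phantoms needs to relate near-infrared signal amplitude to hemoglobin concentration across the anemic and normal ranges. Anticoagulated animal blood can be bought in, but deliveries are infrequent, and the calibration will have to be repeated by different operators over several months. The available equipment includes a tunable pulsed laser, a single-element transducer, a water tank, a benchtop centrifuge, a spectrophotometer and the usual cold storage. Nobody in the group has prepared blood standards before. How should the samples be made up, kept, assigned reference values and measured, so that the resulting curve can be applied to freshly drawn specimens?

Make fresh standards each session from intact red cells in their own plasma, since lysed blood scatters differently and can give a weaker near-infrared signal at the same total hemoglobin.

1. Buy blood in CPDA-1, divide it aseptically and keep it at 4 °C for up to about three weeks. Never freeze it, and reject visibly hemolyzed stock.
2. Spin at 1,500 g for ten minutes and recombine cells and plasma to give six levels spanning 4 to 18 g/dL.
3. Assay each at 540 nm with a cyanmethemoglobin kit and certified standard. This won't reveal lysis, so also spin a little of each and remake any with red plasma.
4. Aerate, remix and measure in triplicate, in random order, near 800 nm to minimize oxygenation effects. Fix the tube position, temperature and gain, checking the strongest sample for clipping.
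5. Normalize to pulse energy and a sealed India ink reference.

Overlap successive deliveries, allow for curvature, and validate against independently assayed fresh specimens from your target species.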